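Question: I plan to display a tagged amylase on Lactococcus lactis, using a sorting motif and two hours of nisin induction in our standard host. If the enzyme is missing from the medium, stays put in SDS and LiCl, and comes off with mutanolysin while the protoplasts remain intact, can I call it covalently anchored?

Best answer: You would be inferring that something is built in because it is hard to remove. Firmly adhering material passes that test too. Loose pigment, for instance, can stay with photosynthetic complexes through several purifications and be mistaken for their own.

Dissolving your wall would free entangled amylase along with linked amylase, so you could credit a motif that does nothing. Intact protoplasts only argue against lysis.

Your result would show tight wall association and no more. Enterococci can produce it with every sortase deleted, and I would suspect that Lactococcus might too. Express a version with a disrupted motif, and compare all fractions at equal cell equivalents. If it shifts into the medium or washes, write "motif-dependent anchoring". If it doesn't, reserve "covalent" until you have chemical evidence of the linkage.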